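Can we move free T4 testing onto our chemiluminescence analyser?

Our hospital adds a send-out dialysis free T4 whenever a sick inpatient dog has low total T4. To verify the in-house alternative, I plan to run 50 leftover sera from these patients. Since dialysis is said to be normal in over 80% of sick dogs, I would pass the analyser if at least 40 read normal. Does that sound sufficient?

Dialysis itself could fail that test. The 80% is lifted by dogs with normal total T4, which never reach your add-on queue. In euthyroid dogs with low total T4, dialysis may read normal in about two fifths to nearly all. Data are sparse, the disagreement is unexplained, and measurement conditions can matter greatly. Ask your reference laboratory for its figure in that subgroup, with its current kit and interval.

Then replace the pass mark with a paired comparison. Run both methods on the same admission aliquot, one per dog, thawed once. Classify each result against its own method's interval and report agreement with an exact binomial interval. Add Bland-Altman limits, calculated as the mean difference ± 1.96 standard deviations of the differences. Average bias can be negligible while a sizeable minority of dogs change category.

When the methods disagree, don't assume dialysis is right. A low result on either during illness does not establish hypothyroidism. Settle thyroid status by retesting after recovery, two to four weeks after discharge.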